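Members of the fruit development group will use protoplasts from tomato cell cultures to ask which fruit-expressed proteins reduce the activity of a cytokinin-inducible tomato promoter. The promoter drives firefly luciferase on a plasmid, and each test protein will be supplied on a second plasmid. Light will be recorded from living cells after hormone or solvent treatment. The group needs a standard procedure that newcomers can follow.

1. Settle the start time before screening, and try a same-day start first. In Arabidopsis suspension-culture protoplasts, ARR5 luciferase has a higher background and far weaker cytokinin induction after an overnight rest than at six hours. Whether our tomato construct shares this behaviour is what the pilot will decide.

2. Transfect one batch with 3 µg of reporter, either alone or with 0.5–2 µg of ARR2 plasmid, and match total DNA using empty vector. ARR2 relieves a shortage of B-type regulators in the Arabidopsis assay, multiplying the ARR5 response about sevenfold or more. The gain depends on the promoter and could be much smaller here.

3. Split each mixture between a start at six to eight hours and a start the following morning. Provide replicate hormone and solvent wells for both. Sharing a batch prevents differences between preparations from being mistaken for an effect of timing.

4. At each start, add 200 µM D-luciferin and measure every five minutes. After an hour of baseline, add 1 µM trans-zeatin or solvent and follow the wells for ten hours more.

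5. Compute the response as the area under the hormone curve less the area under the solvent curve. Select the time with the largest response relative to the spread of replicates. Brightness alone is a poor guide, because a bright plate can show almost no induction.

6. If ARR2 improves the response, run every fruit protein with it and without it. It masks the inhibitors ARR4, ARR7 and ARR15 in Arabidopsis, and may mask tomato proteins as well. Include wild-type and non-phosphorylatable ARR22, confirming that they serve as inhibiting and inactive controls in these cells.

7. For wells lacking ARR2, review the traces and total areas alongside the subtraction, since a small difference can miss inhibition. Advance any protein that repeatedly inhibits under either condition.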